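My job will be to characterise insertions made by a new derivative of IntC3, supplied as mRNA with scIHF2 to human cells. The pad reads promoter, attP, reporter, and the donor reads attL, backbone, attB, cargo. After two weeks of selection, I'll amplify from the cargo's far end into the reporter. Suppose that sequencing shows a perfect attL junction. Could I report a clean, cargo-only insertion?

I would be inferring a whole structure from one of its edges, in a system with several possible reaction paths. Different paths can leave an identical edge, and even flawless sequence cannot distinguish products in a region that they share.

If the donor shed its backbone and the cargo circle then entered attP, I'd get cargo, attL, reporter. But if the intact donor opened at attL, I'd get exactly the same junction. I could certify a locus as clean with the entire backbone sitting upstream.

The parent enzyme makes this a serious possibility. IntC3 preferentially pairs attP with attL rather than attB, and integrates the complete plasmid. Since that habit is unexplained, I can only suspect that the derivative inherits it.

My starting map will therefore be promoter, attP, backbone, unused attB, cargo, attL, reporter. Beside it I'll draw the backbone-free product and whole-plasmid entry at attB, and screen for all three. The deciding reaction runs from pad promoter into backbone, which should reveal an attP junction if the donor opened at attL. I'll name a structure only after subcloning, sequencing both ends, confirming the internal order and checking copy number by Southern blot.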